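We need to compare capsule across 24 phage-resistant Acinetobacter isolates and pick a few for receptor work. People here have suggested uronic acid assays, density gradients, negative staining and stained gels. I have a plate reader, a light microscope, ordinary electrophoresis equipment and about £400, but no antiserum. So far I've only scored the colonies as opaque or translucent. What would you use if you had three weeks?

I'd use stained gels, backed by a density test, since gels show both capsule amount and chain length.

1. In week one, extract polysaccharide from OD-matched cultures, digest with nucleases and proteinase K, run 10% SDS-PAGE and stain with 0.1% Alcian blue. Include the parent and, ideally, a capsule-negative control.
2. In week two, repeat from fresh cultures and try small Percoll gradients, starting around 20 to 50%. Poorly encapsulated cells sink further.
3. In week three, test adsorption on four to six contrasting isolates, including one with normal capsule, and check them with India ink.

Skip uronic acid assays, because many Acinetobacter capsules lack those sugars. If Percoll stretches the budget, use Maneval staining instead. Record opacity each time, since it can switch independently of resistance.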